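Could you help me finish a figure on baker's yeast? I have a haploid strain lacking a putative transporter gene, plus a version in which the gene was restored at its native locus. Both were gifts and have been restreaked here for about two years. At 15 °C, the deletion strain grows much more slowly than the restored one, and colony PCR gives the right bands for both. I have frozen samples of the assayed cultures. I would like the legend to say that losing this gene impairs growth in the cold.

Written today, that legend could blame the transporter for a mutation somewhere else. Every single-colony restreak can fix a new variant, transformation can add others, and gifted strains are sometimes less closely related than their labels imply. Neither PCR nor additional growth curves would reveal that.

Start by sequencing the entire genomes of your frozen samples, plus the parent if you can get it. Using one reference, call substitutions, indels, large deletions and chromosome copy changes, look for foreign DNA, and verify the edit's ends. Note any repeats you cannot resolve. For each variant, record its protein effect and the fraction of reads at that position supporting it. Intermediate fractions suggest a mixed culture.

Then concentrate on variants found in just one strain. If the edit is the only one, attribute the slow growth to it, bearing adjacent genes in mind. If there are others, they may be harmless, but you should remake the pair from one colony, resequence it and repeat the curves.

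Meanwhile, give the measured growth difference and say that only the transporter locus was verified, so other causes remain open.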